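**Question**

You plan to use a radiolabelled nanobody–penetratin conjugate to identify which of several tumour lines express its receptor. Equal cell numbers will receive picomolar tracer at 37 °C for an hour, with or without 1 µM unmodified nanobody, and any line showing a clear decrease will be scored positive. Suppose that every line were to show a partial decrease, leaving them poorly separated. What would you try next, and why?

**Model answer**

The screen treats sensitivity to a blocker as proof that its target is present. That inference fails whenever the blocker also diminishes something else feeding the measurement. Catalase, for instance, is used to detect peroxide's part in honey's antibacterial action, yet it can also relieve inhibition by methylglyoxal, another ingredient, tested without any honey.

In this screen, the other input is conjugate held on cells independently of receptor. If unmodified nanobody removes some, a line with no receptor could score positive. Raising the blocker concentration until the effect levels off would not settle matters, because displaceable background can level off too.

I would next test a known receptor-negative line, preferably a knockout of one in the panel, both with and without blocker. Free nanobody can reduce a penetratin conjugate's binding even on nominally negative cells, possibly by competing for nonspecific contacts, so a decrease guarantees no minimum amount of receptor. Using a knockout should exclude trace expression as the explanation.

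With cell amount, concentrations, time and temperature matched, I would subtract the knockout's decrease from its parent's, and count only an excess beyond the combined error as evidence of receptor. For the other lines, whose backgrounds may differ, I would apply that discount only provisionally.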